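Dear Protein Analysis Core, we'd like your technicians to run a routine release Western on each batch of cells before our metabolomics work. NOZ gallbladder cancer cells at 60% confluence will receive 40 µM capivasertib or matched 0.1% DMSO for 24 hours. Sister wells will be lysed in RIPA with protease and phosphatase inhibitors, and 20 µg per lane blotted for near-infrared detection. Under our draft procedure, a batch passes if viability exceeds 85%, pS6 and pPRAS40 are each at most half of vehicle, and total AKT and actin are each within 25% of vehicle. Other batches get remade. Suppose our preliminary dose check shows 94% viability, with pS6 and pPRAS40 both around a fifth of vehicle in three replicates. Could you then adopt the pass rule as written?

Your dose check clears three of the criteria comfortably. At 40 µM I would have wondered about toxicity, but 94% viability argues against the signals falling simply because cells are dying. S6 phosphorylation can also be sustained by inputs other than AKT, which could have made that threshold unreachable, yet you see about a fifth of vehicle in all three replicates, and the direct substrate PRAS40 agrees. Off-target effects at this dose may matter when interpreting the metabolomics, but they don't prevent a release test from showing that treatment worked.

Next I consider what the drug does to AKT itself. Capivasertib competes with ATP and typically leaves AKT inhibited but hyperphosphorylated. You sensibly don't require pAKT to fall, so that alone won't fail a batch. You do, however, require total AKT to stay within 25% of vehicle, and the results you describe include neither total AKT nor actin.

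Actin worries me little with equal protein loading and healthy cells. Total AKT is less safe to assume, because it is the drug's target. A full day of inhibition and altered feedback could change its synthesis or turnover, and heavy phosphorylation could affect recognition by some total AKT antibodies. I can't say that either happens in NOZ cells. But if the treatment reproducibly moved that band by, say, 35%, we would reject correctly treated cells, and every remake would fail for the same reason. Finding out should cost just one blot if you have lysate left, which is worthwhile before technicians start applying the rule automatically.

So I would not adopt it as written quite yet. I am confident in the viability and phosphoprotein limits, but the total AKT window is untested. Send us the three treated and vehicle pairs, and we will measure total AKT and actin against a total protein stain. If both sit comfortably within 25%, we will adopt your rule unchanged. If either shifts consistently with treatment, we will reset its window around the treated value before using it to reject any batch.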